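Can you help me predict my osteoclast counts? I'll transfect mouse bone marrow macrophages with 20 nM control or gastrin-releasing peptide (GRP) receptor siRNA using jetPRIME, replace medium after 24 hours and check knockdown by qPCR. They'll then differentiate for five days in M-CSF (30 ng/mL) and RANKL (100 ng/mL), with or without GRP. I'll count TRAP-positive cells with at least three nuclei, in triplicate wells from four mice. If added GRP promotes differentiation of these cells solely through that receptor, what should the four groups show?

I first wonder whether transfection could lower the counts simply by killing precursors or slowing their growth. Fusion depends on cell density, so even moderate losses could matter. However, all four groups receive jetPRIME and 20 nM siRNA, so the general burden is shared. To mimic a lost GRP response, the receptor siRNA would have to be so much more toxic than the control that its cultures could barely respond to anything. That seems unlikely at this dose with a medium change, and it would show up as sparse wells with poor differentiation even without GRP. Comparing plus and minus GRP within each siRNA also largely cancels modest sequence-specific effects.

Next I consider whether knockdown lasts long enough. Early qPCR does not guarantee that receptor protein stays low for five days, but siRNA commonly works for several days, covering the period of osteoclast commitment. I would expect incomplete or fading knockdown to leave a small GRP response, rather than restore the whole effect.

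I also ask whether the wells without added GRP are really free of ligand. If the cells or serum supply some, knockdown could lower the baseline too. Your premise only concerns added GRP, so it does not settle this, but such a drop would leave the main comparison intact.

I therefore expect control siRNA without GRP to give a substantial baseline count driven by M-CSF and RANKL, and control siRNA with GRP to give the highest count. Receptor siRNA without GRP should be near baseline, or somewhat lower if endogenous signalling contributes. Receptor siRNA with GRP should be close to its own untreated counterpart, with at most a small rise from residual receptor. The telling result is that the GRP-induced increase within each mouse's cells shrinks markedly or disappears after knockdown.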